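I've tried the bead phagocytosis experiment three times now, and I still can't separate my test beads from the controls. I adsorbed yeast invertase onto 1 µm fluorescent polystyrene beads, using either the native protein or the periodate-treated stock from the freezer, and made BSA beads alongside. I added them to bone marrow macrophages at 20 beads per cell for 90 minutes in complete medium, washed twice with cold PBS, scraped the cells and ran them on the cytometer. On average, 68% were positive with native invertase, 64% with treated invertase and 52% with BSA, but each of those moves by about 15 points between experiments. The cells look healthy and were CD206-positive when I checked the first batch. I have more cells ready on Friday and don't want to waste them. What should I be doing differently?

Most likely, nonspecific uptake and surface-bound beads are swamping your signal, since 52% with BSA is high. Serum proteins coat polystyrene, and 20 beads per cell for 90 minutes lets macrophages eat almost anything.

Before Friday, stain all three bead preparations with fluorescent ConA. Native should be bright, with treated near BSA. If native is dim, recoat or couple covalently to carboxylate beads. If treated is bright, remake that stock with fresh periodate, followed by borohydride.

On Friday, use serum-free medium containing calcium and 0.5% BSA. Try 2 and 5 beads per cell for 15 and 30 minutes, in triplicate, aiming for under 15% positive with BSA beads. Sonicate the beads briefly and spin them onto the cells at 300 g for two minutes. Afterwards, wash four times and lift with trypsin/EDTA to strip surface beads. Trypan blue won't reliably quench internally dyed beads.

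At one condition, include an on-ice control for surface binding and 2 mg/mL mannan, added 20 minutes beforehand, for specificity. Compare beads per cell as well as percent positive, and recheck CD206 on untrypsinized cells, because batches vary.

If mannan brings native down to the treated level, the assay works. If nothing separates, try soluble fluorescent invertase with and without mannan, since CD206 is better at endocytosis than phagocytosis.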